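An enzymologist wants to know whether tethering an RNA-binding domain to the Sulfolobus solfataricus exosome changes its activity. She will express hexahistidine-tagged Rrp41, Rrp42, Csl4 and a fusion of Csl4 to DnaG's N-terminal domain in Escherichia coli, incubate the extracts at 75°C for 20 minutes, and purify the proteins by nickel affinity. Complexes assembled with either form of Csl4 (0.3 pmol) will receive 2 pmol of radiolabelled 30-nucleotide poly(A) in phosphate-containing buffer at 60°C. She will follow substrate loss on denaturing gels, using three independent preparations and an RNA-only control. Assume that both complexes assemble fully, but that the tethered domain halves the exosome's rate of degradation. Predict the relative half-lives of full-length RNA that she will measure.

Loss of the full-length band records the first nucleotide removed from each RNA, so it need not always track the overall degradation rate. With enzyme in excess, every RNA could be engaged at once, and slower progress along the chain might be visible mainly in the intermediates. Here there are about seven RNA molecules per complex, and the exosome is processive. Consuming half the substrate takes roughly three rounds per complex, so band loss depends on repeated binding, degradation and release. An initial burst would account for only about 15% of the RNA if each complex engaged one molecule. That could shift the ratio somewhat, but would not hide a twofold slowing.

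A second concern is nuclease carried over from E. coli, particularly polynucleotide phosphorylase, which also degrades poly(A) in phosphate buffer. The RNA-only control would not detect activity introduced with the proteins. A shared background equal to the unmodified exosome's rate would reduce the apparent difference from twofold to about 1.3-fold. After 20 minutes at 75°C, nickel purification and an assay temperature of 60°C, however, host activity on that scale is very unlikely. Spontaneous RNA hydrolysis should also be minor over a short time course, and the RNA-only control does cover that.

The full-length RNA should therefore have about twice the half-life with the Csl4–DnaG fusion complex as with the ordinary Csl4 complex. This holds whether the decay is roughly exponential or closer to linear because the enzyme is saturated, since halving the rate doubles the time needed to reach 50% in either case. The absolute half-lives cannot be predicted from these details, so sampling should begin early enough to bracket the faster reaction's midpoint.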